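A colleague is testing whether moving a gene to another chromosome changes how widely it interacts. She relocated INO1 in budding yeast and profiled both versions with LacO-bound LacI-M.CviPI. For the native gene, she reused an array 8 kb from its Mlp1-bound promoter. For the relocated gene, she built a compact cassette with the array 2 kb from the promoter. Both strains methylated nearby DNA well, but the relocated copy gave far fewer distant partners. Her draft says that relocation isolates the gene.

The draft's conclusion does not yet follow, because the array's spacing changed along with the gene's address. If the relocated promoter still attaches to a pore, shortening the gap from 8 kb to 2 kb could alone cut the distant count several-fold, or even more than tenfold. The likely cause is that an array on a short leash encounters less DNA. Nearby methylation is largely unaffected, so her quality check could not reveal this.

She should map Mlp1 in the relocated strain and measure to the nearest peak on each side of both arrays. The essential repair is then to rebuild the cassette with about 8 kb of clearance, matching the native strain and falling within the 7–9 kb discovery range. She should not go much farther, where partners increasingly fall outside pore sites. The compact strain remains useful for finding the closest partners if paired with a native array at 2–3 kb.

Each strain should carry 256 repeats and receive about two hours of weak induction, adjusted for the best local methylation relative to enzyme alone. After immunoprecipitating and sequencing methylated DNA, she should count by nucleosome-depleted region to avoid the dilution caused by fixed bins. Contacts need a log2 gain above 0.7 over the control and adjusted P below 0.05. Her table should total those beyond 30 kb or on other chromosomes, with anchor distances alongside.

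She should also ask whether partners are richer in Mlp1 binding than nucleosome-depleted regions generally, and whether removing both MLP1 and MLP2 erases distant contacts while leaving local ones. Selected pairs need targeted 3C, as their absence from 4C, Hi-C or Micro-C would mean little.

The spacing guidance rests on limited evidence, and restricted motion has not been shown directly. If the deficit persists at matched spacing, ideally with arrays on either flank, her interpretation becomes credible.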